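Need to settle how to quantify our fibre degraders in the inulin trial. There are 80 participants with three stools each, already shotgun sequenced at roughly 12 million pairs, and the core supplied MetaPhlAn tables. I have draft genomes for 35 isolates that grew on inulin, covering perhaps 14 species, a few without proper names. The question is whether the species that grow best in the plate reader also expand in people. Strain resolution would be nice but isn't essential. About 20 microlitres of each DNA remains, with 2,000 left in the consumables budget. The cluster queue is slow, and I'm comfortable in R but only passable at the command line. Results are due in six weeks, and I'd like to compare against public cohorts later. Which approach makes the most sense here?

I'd run sylph on the existing reads, using your genomes plus the GTDB species representatives. It covers unnamed species, needs few commands and is light enough for a good workstation.

1. In week one, check the genomes with CheckM2 and dereplicate at 95% identity with dRep. Remove GTDB representatives of the same species so each appears once.
2. In weeks two and three, profile five samples, then all 240. Check against the MetaPhlAn tables, matching species as below.
3. In R, model centred log-ratio abundance against time (interacting with treatment, if you have controls), with participant as a random effect.
4. Correlate each species' change with its growth on inulin, after subtracting growth without added carbohydrate. With about 14 species, only a strong relationship will show.

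Build the analysis on the MetaPhlAn tables now. They are your fallback, and version 4 may already include your unnamed species. They also offer the easiest public comparison through curatedMetagenomicData, provided versions match. Otherwise, run sylph on the public reads.

MetaPhlAn uses marker genes, so an isolate's name or nearest genome can sometimes point to the wrong row. Simulate reads from each of your 35 genomes with ART at 10× coverage, ask the core to profile them with the same version, database and settings, and join on those labels. If an isolate goes undetected, its MetaPhlAn abundance is unknown rather than zero.

I'd skip strain tracking for now, though inStrain could follow for species above 5× coverage. Save the DNA and money for qPCR on two or three key species plus total 16S. If extracted stool weights and elution volumes were recorded, that can distinguish true expansion from a rising share.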